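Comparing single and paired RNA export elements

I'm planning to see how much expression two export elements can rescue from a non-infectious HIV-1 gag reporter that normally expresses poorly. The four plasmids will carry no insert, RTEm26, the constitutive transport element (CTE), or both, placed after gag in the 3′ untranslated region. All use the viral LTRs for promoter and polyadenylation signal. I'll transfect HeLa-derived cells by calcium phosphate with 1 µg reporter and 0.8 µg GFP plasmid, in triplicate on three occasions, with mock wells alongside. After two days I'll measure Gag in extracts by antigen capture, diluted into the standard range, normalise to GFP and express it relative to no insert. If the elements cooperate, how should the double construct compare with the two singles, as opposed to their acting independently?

If the elements cooperate, the double construct should give clearly more Gag than the two single gains added together. With no insert set to 1 and the singles at R and C, independent contributions predict about R + C − 1. For example, singles of 5 and 10 predict 14, so a reproducible 50 would indicate synergy.

Addition is the natural expectation because each element offers the same transcript a route out of the nucleus. A result near the stronger single would suggest redundancy or a shared limiting step. Elements improving separate, successive steps could multiply their effects without interacting, so report R × C too. Exceeding that would be stronger evidence of cooperation.

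The poorly expressed no-insert control could make fold changes noisy, but it divides every construct equally and barely affects the additive comparison when rescue is substantial. Subtract mock background, normalise to GFP, and calculate the double's excess over the additive prediction for each occasion, treating the three occasions as your independent replicates.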